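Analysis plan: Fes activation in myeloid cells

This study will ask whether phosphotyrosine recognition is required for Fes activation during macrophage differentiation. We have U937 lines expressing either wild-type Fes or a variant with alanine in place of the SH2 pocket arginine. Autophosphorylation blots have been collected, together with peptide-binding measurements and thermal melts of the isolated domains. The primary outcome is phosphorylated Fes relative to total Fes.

Interpretation will depend on an interface check, because pocket substitutions can alter the kinase-activating surface without affecting melts. Ligand-free ¹H-¹⁵N HSQC spectra of both ¹⁵N-labelled domains will be recorded under matched conditions and compared using Δδ = √[ΔδH² + (0.14 × ΔδN)²]. Residues whose peaks disappear or shift about two standard deviations beyond background will be mapped onto active Fes. Pocket-restricted changes will support attributing reduced activity to lost binding. If changes extend to the SH2-kinase interface, we will classify the variant as potentially confounded and claim only a requirement for an intact pocket.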